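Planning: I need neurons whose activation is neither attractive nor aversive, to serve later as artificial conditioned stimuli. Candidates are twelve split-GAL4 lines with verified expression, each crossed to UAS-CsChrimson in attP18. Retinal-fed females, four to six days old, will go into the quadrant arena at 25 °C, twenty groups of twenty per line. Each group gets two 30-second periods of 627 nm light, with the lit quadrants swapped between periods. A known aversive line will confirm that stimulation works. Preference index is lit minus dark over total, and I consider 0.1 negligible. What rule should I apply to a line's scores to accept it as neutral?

Accepting any line that fails to differ significantly from zero would reward noisy data, so I need an equivalence rule. The standard version requires the 90% confidence interval, with groups as replicates, to lie wholly between −0.1 and +0.1. Could a line pass that and still carry valence?

A fixed preference for one side of the arena should cancel when I average the swapped periods into one score per group. Failed stimulation would mimic neutrality, but verified expression, retinal feeding and the aversive line make that reasonably unlikely. The light itself is less easily set aside. Flies are weakly sensitive to 627 nm, and any visual preference follows the lit quadrants through the swap. If light alone gave +0.1, neurons worth −0.15 would score −0.05, while truly neutral ones would usually fail. The baseline may be close to zero, but nothing in my design measures it, and even a small offset matters at this margin. I need retinal-fed empty split-GAL4 flies carrying the same attP18 effector as my reference.

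Then there is precision. Twenty independently choosing flies give a standard deviation of about 0.22, or 0.16 if the two periods are independent too. With twenty groups each of candidate and control, the interval on their difference would extend roughly 0.085 either way, so a perfectly neutral line would pass only about a quarter of the time. Sixty groups each would shrink that to about 0.05 and pass it roughly nine times in ten, although flies clustering together would make this optimistic.

My rule will be to accept a line only when the 90% interval for its difference from the interleaved empty-driver control falls entirely within ±0.1. The planned twenty groups will rank the candidates, and the best two or three will face that test on about sixty fresh groups. An interval straddling a boundary means undecided. I trust the rule considerably more than the sample size, which rests on estimated scatter.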